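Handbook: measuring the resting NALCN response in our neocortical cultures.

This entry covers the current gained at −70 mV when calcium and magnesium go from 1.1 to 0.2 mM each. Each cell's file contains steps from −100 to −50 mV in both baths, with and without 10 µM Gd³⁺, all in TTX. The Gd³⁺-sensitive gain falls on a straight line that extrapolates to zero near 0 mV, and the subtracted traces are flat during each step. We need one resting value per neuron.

Read the value directly at −70 mV. That reading becomes misleading when low divalents also recruit a voltage-dependent outward current that Gd³⁺ blocks. The difference current then reverses well below 0 mV, and NALCN has to be estimated near −100 mV and scaled to rest. Here the relation is straight and points to NALCN's own reversal potential, so the ordinary measurement is adequate.

1. Confirm that 1 µM TTX was present in all four conditions. Low divalents move sodium channel window current toward rest, where it could be mistaken for leak.

2. Apply the usual criteria for seal and access stability. The calculation combines four recordings, so drift between them enters the answer.

3. Use traces acquired without leak subtraction. That procedure removes linear current, including the current you want to measure.

4. Average the last 5 ms of the −70 mV sweep in each condition. Using the same window keeps the four values comparable.

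5. Calculate [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)] for each neuron. The first bracket is the whole response to the bath change, and the second removes the part that survives the blocker. A negative result means that inward current was gained.

6. Report these values with their mean and confidence interval. No extrapolation is needed, because you have a usable measurement at the voltage of interest.

7. File the current–voltage plot alongside the result. It shows readers why the direct reading was appropriate for these cells.

8. Describe the result as Gd³⁺-sensitive current consistent with NALCN. Gd³⁺ blocks other channels too, so a firm assignment requires knockout or knockdown.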